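When you predict plasma concentrations after intravitreal injection, the usual model, which sends drug directly from vitreous to blood, can place the peak far too early. In rabbits and minipigs, the hydrophilic small molecule THR-687 reaches plasma quickly but peaks broadly after half a day to a day, despite rapid systemic clearance. The direct model predicts about two hours, so sampling planned around it would miss the peak.

Results differ between labs and drugs, so check your own drug's timing. In rabbits, some large molecules, including conbercept, peak well within one vitreal half-life, and weaker evidence suggests the small molecule lisinopril peaks by about an hour. Human peak timing is not established.

One possible explanation for the delay is passage through ocular tissues, at a rate similar to vitreal elimination. Drug-specific binding or slow routes outside the eye could also explain it. The steps below apply either way.

The direct model still gives the right total exposure, provided clearance is linear and the whole dose reaches blood. Total area under the curve therefore cannot reveal a delay.

To model a delay, insert one transit compartment between vitreous and plasma. For amounts A in vitreous and B in transit:

dA/dt = −k1·A

dB/dt = k1·A − k2·B

Start A at the total injected dose and B at zero, and feed k2·B into your systemic model's central compartment. For THR-687, this describes the plasma curve much better, although the fitted peak remains somewhat early.

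One way to fit it is to fix k1 from vitreal decay and the systemic rates from intravenous data, then estimate one k2 from plasma data across all intravitreal doses. Also fit the central volume if intravenous data left it imprecise. Treat k2 as empirical, and refit it for each drug and species.

Before settling your sampling schedule, simulate both direct transfer and slow transit, treating k2 within threefold of k1 as one scenario, not the expectation. Then run a one-dose pilot, sampling densely from the first hour through about three vitreal half-lives, with a tail to six. If the first sample is highest, sample earlier before deciding. Overlay the direct prediction and compare the rise, peak and tail. Keep that model if they match, and when the measured peak is clearly later, add the transit compartment, fit k2 and recheck the shape.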